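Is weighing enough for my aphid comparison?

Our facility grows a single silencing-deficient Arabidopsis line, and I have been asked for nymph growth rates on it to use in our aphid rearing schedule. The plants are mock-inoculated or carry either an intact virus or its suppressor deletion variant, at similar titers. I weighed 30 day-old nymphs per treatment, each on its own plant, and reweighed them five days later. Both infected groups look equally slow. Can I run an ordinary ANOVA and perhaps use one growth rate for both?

Yes, weighing and an ordinary analysis will answer this.

A design like yours causes trouble when the silencing-deficient plant stands in for a normal one, and the aim is to say which viral gene explains poor growth during normal infection. The host mutation can shift the cause between feeding deterrence and toxicity, and the balance cannot tell those apart. People making that claim need feeding recordings, recovery tests and a wild-type reference.

You want net growth on the very line your facility uses. Nothing is being extrapolated to another host or attributed to a gene, so those assays would not change the number you need. Go ahead as follows.

1. Calculate each nymph's relative growth rate as (ln final weight − ln initial weight)/5, which gives a rate per day.
2. Tabulate deaths and missing aphids by treatment, because the rates describe only those you recovered.
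3. Plot the rates, and check that starting weights were comparable. With one nymph per plant, each value is a replicate.
4. Fit the ANOVA with treatment as a factor, adding tray or run as a block if appropriate. Inspect the residuals. For an unblocked design with clearly unequal spreads, use Welch's version.
5. Obtain pairwise differences with confidence intervals, using Tukey's procedure, or Games-Howell after Welch's test.
6. Decide how large a difference would actually alter your schedule. If the interval for intact versus deletion lies wholly within that margin, use one rate for infected plants. If it extends beyond the margin, keep separate estimates or add plants. A large P value alone does not justify pooling.

Keep a separate rate for the mock plants, and label all the estimates with the plant line, virus strain, aphid clone and temperature. Compare them with your next rearing batch, and measure again if any of those conditions changes.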